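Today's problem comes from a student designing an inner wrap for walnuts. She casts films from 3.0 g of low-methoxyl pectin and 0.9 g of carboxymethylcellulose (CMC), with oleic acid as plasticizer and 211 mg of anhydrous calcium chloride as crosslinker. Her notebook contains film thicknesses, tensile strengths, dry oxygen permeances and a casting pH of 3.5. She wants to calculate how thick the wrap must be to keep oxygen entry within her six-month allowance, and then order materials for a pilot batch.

A quick calculation from those numbers could specify a thicker wrap than she needs, because it treats the barrier as settled by the calcium dose. The counter-ion matters too. Calcium bridges ionized carboxyl groups, whose fraction is roughly 1/(1 + 10^(pKa − pH)). Chloride has brought her mixture down to pectin's pKa of 3.5, where only half are ionized. Weakly basic propionate or acetate lifts the pH to about 4.4–4.8, making around nine tenths available. That is probably why these salts give films that pass less oxygen at similar strength.

So she should settle the salt first. Her dose is 1.9 mmol of calcium, which means 354 mg of anhydrous calcium propionate. Acetate would also serve, but propionate inhibits mold as well. She should keep the dose fixed, since extra calcium can crack the film.

She dissolves the pectin in 50 mL of water at 80 °C and adds her plasticizer. She dissolves the CMC in 25 mL at 70 °C and combines the two at 75 °C. The salt, in another 25 mL, goes in gradually with vigorous stirring. After 30 minutes of stirring at 75 °C, she cools the mixture to room temperature and looks for a pH of 4.4–5.0. It may be twice as viscous as before, so if it pours badly she uses a blade gap of about 1.2 mm. Drying takes 18 hours at 40 °C.

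Now, laboratories disagree about this benefit, so she must test replicates beside equimolar chloride films at her storage humidity, as you should with yours. For each film, she multiplies permeance by thickness to get permeability.

Only then does she size the wrap. Required thickness equals permeability times area times oxygen partial pressure difference times storage time, divided by the allowed moles of oxygen. She will still need an outer moisture barrier.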